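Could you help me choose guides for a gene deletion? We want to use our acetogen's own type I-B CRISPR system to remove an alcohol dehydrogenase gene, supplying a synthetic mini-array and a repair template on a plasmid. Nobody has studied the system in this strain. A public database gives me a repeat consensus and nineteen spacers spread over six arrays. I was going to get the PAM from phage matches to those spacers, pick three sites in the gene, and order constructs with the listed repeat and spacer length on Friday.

A rushed order could contain the wrong target sites, a truncated repeat and overlong guides. In short arrays, annotation software can leave part of the repeat attached to every spacer, even consistently across arrays. Each stray base has about a three in four chance of mismatching a true target, so eight add about six mismatches. Stray 5′ bases also bury the PAM within the apparent match, beyond the reach of any flank window.

Start by downloading the arrays with their neighboring DNA. Sort them into repeat families, and set their direction using RNA data or a characterized related repeat, since the database may have them backwards.

The decisive step is to align your distinct spacers flush left, then flush right, and compute the share of the most frequent base at each position. If several adjacent terminal positions are almost identical, mark the block up to where agreement falls away. Ignore a single conserved position, which may reflect chance or acquisition bias. Transfer the block to the adjacent repeat, and lengthen the outermost copy equally even if it differs there. Internal repeats should match one another and any characterized relative. Variable ends with full-length repeats need no change. Evidence on how common the error is remains thin, so let your alignment decide.

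Next, align the DNA between neighboring arrays, looking for decayed repeats with additional spacers. Search the corrected set against phages and plasmids, leaving out CRISPR arrays. Extend each hit across the whole spacer before filtering mismatches, collect about ten bases on either side from the spacer-matching strand, remove duplicates, and draw a logo for each side.

Look for a motif immediately 5′ of the protospacer, backed by several independent spacers. Revisit the boundaries if mismatches gather at one end, and the direction if the motif lies 3′.

Finally, confirm interference using target plasmids with and without the candidate PAM. Then choose your three sites and order constructs with the verified repeat and spacer length.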